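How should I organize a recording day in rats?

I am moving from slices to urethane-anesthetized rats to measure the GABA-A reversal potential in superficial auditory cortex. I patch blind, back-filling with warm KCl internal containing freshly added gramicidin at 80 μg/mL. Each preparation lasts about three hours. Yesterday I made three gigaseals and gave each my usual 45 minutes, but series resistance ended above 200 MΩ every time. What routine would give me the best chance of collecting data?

Shorten the wait to about 10 minutes. With your mixture, useful patches in living mouse cortex open within that time, dropping from around a gigaohm to around 50 MΩ. Those still above 100 MΩ reportedly never become usable. If rats behave similarly, your slice habit cost you 105 minutes yesterday.

Keep preparing the solution just before use. Warm it to 37 °C, add gramicidin from a 4 mg/mL DMSO stock, vortex for 40 seconds, and sonicate for 20. Start a timer at the gigaseal and apply −10 mV steps every 30–60 seconds. Series resistance in MΩ is 10 divided by the transient's peak in nA. Record once it settles under 100 MΩ. If it is still higher at 10 minutes, take a new pipette, even if the number is creeping down.

This deadline rests on limited experience in mice, so check it in rats by plotting resistance against time for every attempt. If most fail, remake the solution first. If your successes only just make it, follow a few slower patches, and allow more time only if they produce usable recordings.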